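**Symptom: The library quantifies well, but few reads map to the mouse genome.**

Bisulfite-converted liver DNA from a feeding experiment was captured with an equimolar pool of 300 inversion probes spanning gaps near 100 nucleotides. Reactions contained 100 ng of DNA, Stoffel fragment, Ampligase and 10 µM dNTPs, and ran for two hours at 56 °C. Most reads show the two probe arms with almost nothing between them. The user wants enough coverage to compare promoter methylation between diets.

**Likely cause:** Empty circles dominate and inflate library concentration. Although kinetics suggests adding nucleotide to complete the fill, extra dNTP can reduce insert capture.

**Remedy:** Drop to 5–50 nM dNTPs, which still comfortably exceeds demand, and incubate for 16 hours at 50 °C.

**Check:** This does not work in every lab. Sequence reactions at 5, 50 and 500 nM, at both 50 and 53 °C. Of those with high insert fractions, keep the one covering the most promoters. Even then, around half of an unbalanced panel may remain too shallow to use.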